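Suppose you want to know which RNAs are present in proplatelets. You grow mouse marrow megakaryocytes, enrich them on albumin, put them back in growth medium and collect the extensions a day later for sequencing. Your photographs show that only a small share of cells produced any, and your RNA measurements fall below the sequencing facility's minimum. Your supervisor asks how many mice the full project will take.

Before you multiply up the animals, notice that your answer depends on how many cells make proplatelets, and you may be able to raise that.

A megakaryocyte must cycle repeatedly to become polyploid, so give it three to four days in DMEM with 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin. But it makes proplatelets almost solely in G1. So the moment enrichment ends, wash gently and move it into warm, serum-free DMEM. This apparently causes G1 arrest, and more cells extend within 24 hours than would in serum. You can even leave out the hirudin that marrow cultures normally depend on.

Now, laboratories disagree about the benefit, so measure yours. Divide at least three independent preparations between the two media, holding thrombopoietin steady. Record viability, the number and percentage of producing cells, and RNA recovered. Then divide the RNA needed per library by your recovery per mouse, round up and multiply by your biological replicates.

Budget for a serum-containing comparison too. Starvation changes tip size and could change the RNAs you find.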